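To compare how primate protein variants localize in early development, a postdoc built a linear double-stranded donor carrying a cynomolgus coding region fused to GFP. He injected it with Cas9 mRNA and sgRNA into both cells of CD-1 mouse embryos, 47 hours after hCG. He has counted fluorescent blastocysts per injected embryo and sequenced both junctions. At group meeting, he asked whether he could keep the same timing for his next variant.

Yes, he should keep it. Injecting after cleavage becomes a problem when the embryos themselves are macaque. In cynomolgus, knock-in falls steeply from the zygote to the 2-cell stage and further at four cells, so the default there is zygote injection, with CasRx knockdown of POLQ for extra yield. Here only the insert comes from a monkey. Repair takes place in mouse embryos, where late 2-cell delivery roughly doubles knock-in relative to zygotes. He can inject the next construct 45–48 hours after hCG as usual.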